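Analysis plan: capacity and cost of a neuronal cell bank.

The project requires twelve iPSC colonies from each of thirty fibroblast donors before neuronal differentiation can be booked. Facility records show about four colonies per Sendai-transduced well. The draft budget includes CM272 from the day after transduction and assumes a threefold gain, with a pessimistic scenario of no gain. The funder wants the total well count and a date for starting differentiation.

The pessimistic scenario for treated wells will be zero colonies. CM272 can abolish Sendai reprogramming, probably because it induces interferon response genes that halt vector replication, so reserve treated wells would not protect the schedule. Production will therefore omit the drug. We will budget 30 × 12 / 4 = 90 wells, plus a margin for donor variation, and book differentiation on the facility's usual timeline. Because evidence is sparse, a separate pilot with three wells per arm will compare vector RNA, viability and colonies. Any CM272 option will be costed with episomal plasmids.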